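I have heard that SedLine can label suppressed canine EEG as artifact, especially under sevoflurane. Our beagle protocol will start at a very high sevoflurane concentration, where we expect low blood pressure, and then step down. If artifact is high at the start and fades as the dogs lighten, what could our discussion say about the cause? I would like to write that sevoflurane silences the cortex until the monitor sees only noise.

The usual approach is to credit a reading to the dose it accompanies, but your highest dose will coincide with the earliest recording and probably the lowest blood pressure. You could not attribute the artifact to depth alone.

You can state plainly that SedLine can flag heavily suppressed EEG in dogs while muscle activity is low. Offer background noise dominating a vanishing signal as one possible explanation, alongside poor contact or interference that fades with time.

Artifact at peak suppression averages above awake values with sevoflurane and below them with isoflurane and propofol. Describe that difference as unexplained: the drug, degree of suppression, recording conditions and individual dogs are all candidates. Settling the drug's role would take a side-by-side comparison.

For your own data, compare flat with continuous passages within each dog, with muscles quiet and electrodes untouched. If artifact repeatedly rises and falls with the flattening, report that association and explain that filtering would remove deep periods.

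Replace your causal sentence with that description, and base your depth judgments and exclusions on the raw trace, suppression ratio and muscle activity.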